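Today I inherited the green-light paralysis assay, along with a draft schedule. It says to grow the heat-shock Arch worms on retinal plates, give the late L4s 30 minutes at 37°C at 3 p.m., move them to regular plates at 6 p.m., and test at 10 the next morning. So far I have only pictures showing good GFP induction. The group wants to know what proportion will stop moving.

I expect almost none. Free retinal probably runs short by midnight, about 6 hours after transfer, but Arch will not be fully effective until around 3 a.m. Good GFP tells me nothing about loading. I will leave them on retinal until testing, when most should stop. If regular plates are essential, I will transfer 24 hours after induction, since loaded Arch lasts another day. Any worms moved early can be refed for 3 hours tomorrow afternoon. These timings are thinly supported, so I will include always-fed and never-fed controls.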